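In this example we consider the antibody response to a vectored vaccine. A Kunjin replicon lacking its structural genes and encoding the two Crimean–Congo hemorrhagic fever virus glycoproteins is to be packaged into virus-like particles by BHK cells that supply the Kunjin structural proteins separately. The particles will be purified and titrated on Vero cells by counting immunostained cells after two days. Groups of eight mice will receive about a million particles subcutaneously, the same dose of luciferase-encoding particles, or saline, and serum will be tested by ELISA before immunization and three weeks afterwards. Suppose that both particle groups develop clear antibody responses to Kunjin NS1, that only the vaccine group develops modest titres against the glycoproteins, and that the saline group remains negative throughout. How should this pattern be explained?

NS1 is encoded by the replicon itself, so both particle types produce it in the cells they enter. Only the vaccine replicon also makes the hemorrhagic fever virus glycoproteins.

Could the responses reflect a spreading infection? The Kunjin structural genes stay behind in the packaging cells, so recipient cells cannot build new Kunjin particles. Regaining those genes would require recombination, which is very rare in flaviviruses, and the two foreign glycoproteins are not expected to package Kunjin RNA. RNA amplification within the initially infected cells supplies ample antigen.

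The pattern therefore reflects successful single-round delivery, with a shared response to vector NS1 and a modest, specific response to the encoded glycoproteins.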